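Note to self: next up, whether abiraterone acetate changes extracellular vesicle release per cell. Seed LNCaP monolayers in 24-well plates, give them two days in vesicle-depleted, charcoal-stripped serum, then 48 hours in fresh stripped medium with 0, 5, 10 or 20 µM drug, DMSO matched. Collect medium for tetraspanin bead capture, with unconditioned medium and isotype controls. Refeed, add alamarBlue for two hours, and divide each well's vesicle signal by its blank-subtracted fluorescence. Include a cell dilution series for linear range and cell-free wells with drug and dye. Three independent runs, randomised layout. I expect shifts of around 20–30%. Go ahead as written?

The reported quantity is a ratio, and a shift of 20–30% can come from its denominator as easily as from its numerator.

Suppose normalised vesicle signal rises by a quarter with drug. Serum vesicles and nonspecific binding are covered by depleted serum, unconditioned medium and isotype controls. Matched DMSO and randomisation deal with solvent and plate position. Direct reaction between drug and dye would show in the cell-free wells, and saturation would show in the dilution series. None of these establishes that a treated cell reduces as much alamarBlue as an untreated one.

The dye measures metabolic reducing activity, which depends on cell size and state as well as number. LNCaP metabolism is tied to androgen signalling, and 48 hours of abiraterone acetate at up to 20 µM could alter it through that pathway or through off-target stress. Stripped serum does not exclude either effect, and refeeding removes the drug without promptly reversing what it has done. If reduction per cell fell by 20% while release stayed constant, the ratio would rise by 25%, squarely within the expected range. The artefact could be dose-dependent and repeat in all three runs.

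Suppose instead that the ratio stays flat. Release and reducing activity might have fallen together, concealing a real effect. A dilution series of untreated cells would remain perfectly linear in both cases. Such a metabolic shift is a risk rather than a certainty, but the design cannot distinguish it from the result being sought, and counting cells takes little more work than the dye step.

The experiment should go ahead with the denominator changed to a direct count. After the medium is collected, the same wells should be stained with Hoechst and their nuclei counted by imaging, with gentle additions and no washes because LNCaP cells detach easily. A dead-cell dye belongs in that same stain, since dying cells can shed tetraspanin-bearing material. Any dose showing clearly increased death should be reported as cytotoxic and left out of claims about release per cell.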